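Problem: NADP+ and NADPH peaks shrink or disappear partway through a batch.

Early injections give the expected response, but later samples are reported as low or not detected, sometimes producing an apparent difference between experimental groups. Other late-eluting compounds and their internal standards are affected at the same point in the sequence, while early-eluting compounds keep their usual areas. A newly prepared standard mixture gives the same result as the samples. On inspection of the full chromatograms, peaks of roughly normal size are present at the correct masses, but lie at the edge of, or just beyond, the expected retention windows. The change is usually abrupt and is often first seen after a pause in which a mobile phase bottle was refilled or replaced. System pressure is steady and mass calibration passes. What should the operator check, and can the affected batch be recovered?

The likeliest cause is a retention shift from a change in mobile phase, which moves the peaks outside their integration windows. Normal-sized peaks and the matching behavior of fresh standards argue against degradation, and the batch is usually recoverable.

Compare the first affected injection with the bottle change, then check that bottle's identity, pH, buffer strength, organic content and any ion-pairing reagent. Remake it, purge the line, equilibrate for at least 20 column volumes and inject standards. If retention returns with the original preparation after a few conditioning injections, the pause was responsible. If neither helps, check column temperature and pump proportioning, then try another column.

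To recover the data, recenter the windows using standards run after the shift and reintegrate the whole batch, including internal standards. Confirm identity by accurate mass and fragments, and check that the NADP+ isotope signal is not being integrated as NADPH. Accept the results if QC response ratios agree across the shift, typically within 15 to 20%. Discard the original nondetects and repeat the group comparison.

Peaks cut off by scheduled acquisition or the divert valve require reinjection, as do samples with failing QCs. Use frozen reserve aliquots, because NADPH decays in the autosampler.

To prevent recurrence, prepare enough mobile phase for the entire batch, randomize sample order and check a standard after every pause.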